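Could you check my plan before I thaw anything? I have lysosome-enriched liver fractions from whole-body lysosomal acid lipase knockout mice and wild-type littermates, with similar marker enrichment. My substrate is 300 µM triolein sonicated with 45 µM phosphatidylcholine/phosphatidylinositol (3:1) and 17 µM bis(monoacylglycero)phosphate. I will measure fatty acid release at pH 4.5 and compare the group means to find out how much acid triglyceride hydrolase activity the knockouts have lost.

Go ahead with that comparison. This assay can mislead when triolein is emulsified with phosphatidylcholine alone, because lysosomal acid lipase needs negatively charged phospholipids for full activity while other acid lipases in liver do not. Knockouts can then look normal. Your substrate already contains two negatively charged phospholipids, phosphatidylinositol and bis(monoacylglycero)phosphate, so it needs no change.

Prepare one batch for both genotypes and keep detergent identical across tubes. Mix each sample, containing 50 µg protein, with an equal volume of substrate and incubate for an hour at 37 °C. Include blanks containing sample buffer, and subtract their signal before expressing fatty acid release per hour per milligram of protein.

Average the technical replicates so that each mouse contributes one value. Then report the difference between genotype means with its confidence interval, using Welch's t-test if you want a significance test. Some activity will probably remain in the knockouts because their other lipases still work. You can read the difference as the net loss of acid triglyceride hydrolysis under these conditions.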